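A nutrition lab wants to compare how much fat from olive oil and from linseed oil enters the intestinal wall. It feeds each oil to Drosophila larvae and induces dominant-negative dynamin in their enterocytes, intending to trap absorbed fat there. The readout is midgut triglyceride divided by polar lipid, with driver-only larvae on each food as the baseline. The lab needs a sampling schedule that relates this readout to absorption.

Begin with the balance for stored lipid, L:

dL/dt = uptake + synthesis − export − consumption.

The assay measures the starting store plus the integral of this rate. Removing export makes the rate positive, so L climbs. If the other terms stayed fixed, waiting longer would always increase the signal.

They evidently do not stay fixed. After dynamin inhibition, droplets grow within 3 hours and are abundant at 6, yet are strongly reduced at 24. The rate must therefore turn negative. One untested explanation is that uptake also declines, because dynamin supports some delivery to the plasma membrane. A day-long comparison would mix accumulation with loss and could make a well-absorbed oil look poorly absorbed.

It follows that sampling belongs in the early phase, at about 6 hours by default. The peak is not precisely known and may vary with diet, so image Nile red staining on both oils at 0, 3, 6, 9, 12 and 24 hours. Choose the earliest shared time with loading like lipophorin knockdown, and subtract each food's identically warmed control. The difference estimates net retention, which also includes effects of synthesis and consumption.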